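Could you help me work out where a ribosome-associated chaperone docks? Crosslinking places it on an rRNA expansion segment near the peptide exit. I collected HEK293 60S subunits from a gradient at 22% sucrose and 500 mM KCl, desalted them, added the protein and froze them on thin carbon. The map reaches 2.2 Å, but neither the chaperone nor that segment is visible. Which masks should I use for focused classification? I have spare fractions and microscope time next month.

Remake the sample with about 12% sucrose during concentration and 1.2% on the grid before you invest in masks. Desalted subunits can clump and lose order in their outer rRNA, even with a carbon support and a sharp core. If preparation has disrupted the docking site, classification cannot restore it.

Mix one volume of your spare fractions with five volumes of 10% sucrose, 20 mM KCl, 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT. Skip desalting and ultrafilter to about 2 µM. Just before freezing, dilute tenfold with sucrose-free grid buffer containing the chaperone, counting the protein's volume in that dilution.

Reconstruct the old and new samples from equal particle numbers and filter both to 6 Å. If the segment returns, preparation was the likely problem, and you can centre your mask there in the new data. Expect some blur to persist, because expansion segments do move. These sucrose levels rest on limited evidence, so also check slightly higher and lower final concentrations for clumping and contrast.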